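A bull's genomic breeding score is a sum over DNA markers, so in theory it is wholly heritable. In practice it can appear much less so, probably through pedigree and genotype errors. A model that forbids non-genetic variation must call that noise genetic, which should make the score seem a poorer predictor than it is.

The difficulty is a general one. A quantity settled by a persuasive argument can still be wrong, and the remaining estimates pay for it.

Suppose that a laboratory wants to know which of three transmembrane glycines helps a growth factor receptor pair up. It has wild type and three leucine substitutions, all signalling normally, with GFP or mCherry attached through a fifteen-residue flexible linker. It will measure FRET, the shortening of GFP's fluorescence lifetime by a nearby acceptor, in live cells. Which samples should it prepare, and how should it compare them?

The persuasive argument here is that a tag on a long tether cannot notice a buried mutation, so one baseline will do. That baseline corresponds to the bull's perfect heritability, and FRET efficiency is the estimate that pays. If a mutant's true baseline is longer, its pairing is understated, and a dispensable glycine looks essential. If it is shorter, pairing is overstated.

For reasons still unknown, such a mutation can indeed alter GFP's lifetime as much as an acceptor does, even in a working receptor. Every variant needs its own reference. The laboratory should prepare eight transfections per session, each variant as donor alone and as donor plus matching acceptor, and add a non-interacting membrane control for crowding. For each variant, it should divide the amplitude-weighted lifetime with acceptor by that without, and subtract the result from one.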